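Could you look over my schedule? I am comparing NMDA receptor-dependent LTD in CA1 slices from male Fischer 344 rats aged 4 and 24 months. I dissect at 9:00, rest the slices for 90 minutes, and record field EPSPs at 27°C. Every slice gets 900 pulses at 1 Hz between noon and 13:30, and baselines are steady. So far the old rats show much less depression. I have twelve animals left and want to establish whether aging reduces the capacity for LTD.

Move your trains to between 14:00 and 16:00, which is 5–7 hours after dissection. This form of LTD takes hours after slicing to become fully expressible, and aged tissue takes longer. On your present schedule, old slices may show half the adult LTD or less, yet nearly catch up two hours later. Steady baselines and identical rest times do not protect you from this.

Hold the slices at 28–30°C for at least five hours, with a calcium/magnesium ratio above 1.5. Allow 10 minutes of settling and at least 10 minutes of baseline, and balance train times across ages. Expect to fit two slices per rig. Calculate percentage LTD as 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

These timings come from one laboratory, so first plot pilot LTD against hours since dissection and confirm that both ages have leveled off. Check that 80 µM D-APV blocks the depression then. Report your earlier recordings separately, since nobody knows which window better represents the living brain.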